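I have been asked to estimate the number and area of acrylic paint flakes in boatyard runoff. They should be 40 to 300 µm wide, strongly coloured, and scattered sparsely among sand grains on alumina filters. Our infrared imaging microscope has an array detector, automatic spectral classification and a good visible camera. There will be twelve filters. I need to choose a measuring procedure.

If I let the classifier do everything, an object's size becomes the patch over which it can be recognised. That patch can be smaller than the object, because an outer pixel holds less material and may fail the match. Those failures all subtract, so averaging many objects will not cancel them.

Fast Raman maps of microplastics can lose rims and whole particles this way, and infrared spectra also weaken at edges. I therefore suspect that quick imaging would understate the paint leaving the yard, particularly its area. Even the Raman findings vary among laboratories, and I cannot borrow a loss figure for infrared.

I will let the visible image supply number and size, and ask the spectrometer only what each particle is. First I will tune local thresholds against several fields marked by hand, tallying false detections and misses separately. Then I will take one well-averaged spectrum near each centre, choosing the scan count on known flakes and trying several positions on a few to confirm that one is representative. Only confirmed acrylic goes into the totals. On the first filter I will also run the quick classification, and divide its area by the optical area of confirmed flakes to see whether my suspicion holds.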